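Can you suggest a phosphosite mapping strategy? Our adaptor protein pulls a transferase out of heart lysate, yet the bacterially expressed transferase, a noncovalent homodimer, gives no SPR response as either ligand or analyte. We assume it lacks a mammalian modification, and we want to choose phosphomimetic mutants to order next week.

Before ordering mutants, test whether the adaptor needs an unpaired subunit. Lysate can supply those, while your dimer conceals its interface in either orientation.

Amine-couple the transferase sparingly. Give it 30–60 seconds of 10 mM glycine, lowering the pH from 3 toward 2 until the immobilized signal, read in running buffer, halves. Then titrate adaptor again, including unrelated analyte and acid-treated protein controls.

Specific binding would show that phosphorylation isn't required. This explanation has little precedent, so pursue phosphosites if verified monomers also fail. Without the halving, a negative is inconclusive.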